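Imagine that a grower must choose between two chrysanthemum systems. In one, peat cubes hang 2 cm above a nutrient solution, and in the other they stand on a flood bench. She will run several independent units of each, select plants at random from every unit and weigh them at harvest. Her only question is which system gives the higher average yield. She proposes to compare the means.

What catches a hydroponics specialist's eye is that small air gap. Hanging peat need not stay dry. It can hold less than 30% water by volume just after transplanting, and more than 70% where roots form a wet bundle down to the solution. If we were describing the moisture around the roots, or asking why plants grew unevenly, one mean would hide what we needed. We would inspect the roots in place and measure the pots separately according to their connection with the liquid.

But listen to her question. She wants only the higher average yield. Any uneven wetting belongs to the system she would be adopting, and whatever it does to growth should count in that system's result. Random selection takes in wet and dry pots in about the proportions in which they occur, so she has no need to sort them.

Her proposal is therefore right. She should pool the sampled plants within each unit, treat the units as replicates, and compare the two systems' mean yields with a confidence interval.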